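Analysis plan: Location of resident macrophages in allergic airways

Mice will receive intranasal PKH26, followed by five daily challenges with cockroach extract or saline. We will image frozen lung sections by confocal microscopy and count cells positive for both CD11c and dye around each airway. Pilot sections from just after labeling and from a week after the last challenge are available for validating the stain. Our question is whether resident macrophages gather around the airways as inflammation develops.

A quick count could present dendritic cells as relocated macrophages. They also express CD11c and can carry dye transiently during allergen exposure, even when pilot sections, saline lungs, monocytes and granulocytes look clean.

We will therefore validate the stain within the challenge week, one day after the first dose and again after the last. Each harvest will include three or four labeled mice per treatment and an exposed, undyed mouse for autofluorescence. These times are reasoned guesses, so a single negative harvest will not settle the matter.

With the dye channel hidden, we will distinguish macrophages from dendritic cells using CD64 and MerTK, and identify monocytes and granulocytes on adjacent sections. For each population, we will report labeled counts and labeled cells divided by total cells. Alveolar and interstitial macrophages will have separate baselines, since intranasal dye may label both.

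Uptake is uncertain with this allergen. If dendritic cell labeling exceeds control levels, we will repeat the airway counts with stricter exclusion and require evidence beyond dye before claiming residency.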